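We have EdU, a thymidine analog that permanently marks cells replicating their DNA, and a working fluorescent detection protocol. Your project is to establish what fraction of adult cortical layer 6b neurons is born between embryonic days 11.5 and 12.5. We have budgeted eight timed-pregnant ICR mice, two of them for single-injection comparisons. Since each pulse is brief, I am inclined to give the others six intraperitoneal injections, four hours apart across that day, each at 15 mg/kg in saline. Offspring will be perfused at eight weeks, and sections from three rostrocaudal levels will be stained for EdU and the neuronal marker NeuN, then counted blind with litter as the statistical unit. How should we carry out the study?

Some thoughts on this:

The count will be the share of surviving layer 6b neurons that contain EdU at eight weeks. It represents the fraction normally born during that day only if labelling leaves their production and survival unchanged, which a working detection protocol does not establish.

Gaps between pulses are a small concern. Early cortical S phase lasts roughly four hours, and each injection remains available for about an hour, so four-hour spacing should catch nearly every cycling cell. Identifying the layer is also manageable, since NeuN shows the thin band above the white matter and counting is blind.

Later-born neurons pose a real difficulty, because labelled progenitors keep dividing and pass EdU to their descendants. The signal halves with each division, so counting every positive nucleus would overestimate births within the window. Repeated dosing blurs this intensity difference.

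Toxicity is the larger risk. Incorporated EdU provokes DNA damage responses, and cells often arrest or die when they next copy the substituted DNA. Six injections total 90 mg/kg, and with cell cycles of roughly ten hours, progenitors will replicate labelled DNA while taking up more. Tolerance of one pulse therefore says little about six. The same exposure reaches other embryonic tissues and the placenta, so whole litters could be lost. Survivors could have selectively lost labelled neurons, a bias that blinding and litter-level statistics cannot remove.

The study should be staged, because harm from this schedule is a substantial risk, though its severity is uncertain. Begin with the two single-injection dams and just one given the full series, postponing the other five matings. Compare litter survival, pup growth, cortical thickness and layer 6b density in the first postnatal week, retaining some littermates for adulthood. Continue only if these look normal, and otherwise use the remaining dams for single pulses staggered across the day, accepting a less complete estimate. In either case, count strongly labelled nuclei separately and report the fraction as approximate.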